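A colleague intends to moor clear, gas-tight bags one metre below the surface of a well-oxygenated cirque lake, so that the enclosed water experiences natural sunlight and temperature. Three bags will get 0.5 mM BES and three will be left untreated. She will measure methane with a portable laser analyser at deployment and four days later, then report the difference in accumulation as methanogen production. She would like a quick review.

Each bag's reading arises from everything that makes methane, less everything that consumes it. The difference between treatments isolates methanogens only if BES leaves the other processes alone. Yet in oxygenated mountain lake water, this concentration increases net production in about one case out of three. The cause remains unresolved, and swapping bottles for bags offers no reason to expect protection. Even identical readings could reflect real inhibition hidden by extra methane.

The most valuable revision is to filter water at deployment and recovery for mcrA and methanogen 16S rRNA genes and transcripts. Both times matter, as expression present early may be gone by recovery. She should also fit sampling ports, read methane every 6–24 hours to catch any fall followed by a rise, and repeat the deployment on other dates.

I recommend proceeding with those changes and a new reporting rule. Greater accumulation with BES gets no subtraction estimate. Equal or smaller accumulation is interpreted only alongside the markers, with a methanogen contribution credited when a decrease and expression agree.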